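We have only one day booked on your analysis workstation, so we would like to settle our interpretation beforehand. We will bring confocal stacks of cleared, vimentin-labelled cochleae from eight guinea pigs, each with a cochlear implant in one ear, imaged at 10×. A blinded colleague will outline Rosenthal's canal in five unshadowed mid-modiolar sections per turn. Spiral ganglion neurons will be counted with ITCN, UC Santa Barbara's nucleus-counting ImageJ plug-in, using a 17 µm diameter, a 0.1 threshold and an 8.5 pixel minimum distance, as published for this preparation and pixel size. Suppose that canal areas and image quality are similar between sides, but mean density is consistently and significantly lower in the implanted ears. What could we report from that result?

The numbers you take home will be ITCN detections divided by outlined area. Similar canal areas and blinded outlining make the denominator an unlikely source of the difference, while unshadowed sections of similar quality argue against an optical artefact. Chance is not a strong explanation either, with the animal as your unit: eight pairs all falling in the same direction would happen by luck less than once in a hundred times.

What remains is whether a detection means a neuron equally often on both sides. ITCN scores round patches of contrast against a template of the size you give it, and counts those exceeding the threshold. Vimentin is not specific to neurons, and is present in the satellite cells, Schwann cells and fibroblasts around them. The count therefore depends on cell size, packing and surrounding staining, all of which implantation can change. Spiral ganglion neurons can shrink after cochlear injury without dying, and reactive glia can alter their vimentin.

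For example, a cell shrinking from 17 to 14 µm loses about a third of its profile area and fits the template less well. But would it actually go uncounted? A blob filter responds to a broad range of sizes, so modest shrinkage should mainly lose cells already close to the threshold. Comparable image quality gives little reason to expect many more of those on one side. Any additional glia counted after implantation would tend to hide a deficit.

Is the threshold itself appropriate? Accepting every faint peak could inflate the densities, but you are using the Santa Barbara plug-in at 0.1, with the diameter and spacing published for this preparation and pixel size. I therefore see no grounds for adjusting the counts or making the interpretation wait for a new validation.

Use your workstation day as planned. With that result, you could report with good confidence that spiral ganglion neuron density was lower in implanted than in contralateral ears. Give the densities as measured, the paired difference across the eight animals and its confidence interval, and state the plug-in's source and settings. A glance at a few detection overlays is a sufficient precaution.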